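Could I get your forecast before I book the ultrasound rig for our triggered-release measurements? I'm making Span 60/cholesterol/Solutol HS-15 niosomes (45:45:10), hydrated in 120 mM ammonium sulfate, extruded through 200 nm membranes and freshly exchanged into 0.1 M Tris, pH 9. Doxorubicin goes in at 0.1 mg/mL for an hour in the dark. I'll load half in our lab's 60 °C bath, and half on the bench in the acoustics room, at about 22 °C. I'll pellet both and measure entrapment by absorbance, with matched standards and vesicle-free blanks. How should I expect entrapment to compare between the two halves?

The usual expectation is that 60 °C wins, because Span 60 forms rigid bilayers and doxorubicin crosses them faster when warm. With 45% cholesterol, though, the sharp melting transition is largely smoothed away. At pH 9, much of the drug's amine is also unprotonated, so the bench half has plenty of the permeant form. Uptake will be slower there, but an hour could still give substantial loading into vesicles this small, particularly with Solutol loosening the packing.

Your buffer changes the comparison further. Tris set to pH 9 at room temperature falls to about pH 8 at 60 °C. The drug's own pKa also falls on warming, so I wouldn't expect that shift to decide things. More important is that you have tens of millimolar uncharged Tris against less than 0.2 mM doxorubicin. Any Tris that enters takes up protons, letting ammonia escape and using up the gradient that holds the drug inside. Heat speeds both that entry and general leakage, so the warm vesicles risk loading quickly and then losing ground over the hour.

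Doxorubicin's stability points the same way. It degrades in alkaline solution, much faster when hot, and darkness does not prevent that chemistry. Drug that reaches an acidic interior is protected, but only while the interior stays acidic. Some loss is possible on the bench too, though it should be considerably smaller.

Could the assay create a difference by itself? Matched standards handle the pH-dependent colour, and vesicle-free blanks containing drug should reveal any precipitate that pellets without niosomes. Neither restores degraded drug, however, and lost supernatant absorbance can be mistaken for uptake.

My forecast is that the 22 °C half will entrap at least as much intact doxorubicin as the heated half, and probably more. I'm only moderately sure, since the balance depends on how permeable your particular membranes are. Before booking the rig, base the comparison on drug recovered from the dissolved pellets.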